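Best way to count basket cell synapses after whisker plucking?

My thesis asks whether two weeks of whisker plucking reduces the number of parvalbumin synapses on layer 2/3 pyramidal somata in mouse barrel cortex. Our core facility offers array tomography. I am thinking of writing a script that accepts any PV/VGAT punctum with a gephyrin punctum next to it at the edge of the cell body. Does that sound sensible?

Take gephyrin out of the acceptance rule. It is undetectable at around a fifth to a third of inhibitory synapses on those somata, PV synapses included, so your script would reject real ones. If plucking changed that fraction, you could mistake it for a change in synapse number.

Have the script find GAD, VGAT and synapsin overlapping on at least two consecutive 70 nm sections, with GABA-A α1 adjacent on at least one. Store PV and gephyrin as extra columns. The rule is backed by use more than by formal comparison, and synapses with no visible α1 will slip through.

Different labs get different answers here, so run a pilot on about three plucked and three control mice. Without viewing gephyrin, mark about 100 PV/VGAT contacts per mouse with α1 facing the soma, then score gephyrin through every plane. Check the stain on nearby dendrites and estimate chance with shifted channels.

Near-complete labelling in both groups, well above chance, lets you keep your original script. Otherwise, verify the negatives at high resolution and use the α1 version.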